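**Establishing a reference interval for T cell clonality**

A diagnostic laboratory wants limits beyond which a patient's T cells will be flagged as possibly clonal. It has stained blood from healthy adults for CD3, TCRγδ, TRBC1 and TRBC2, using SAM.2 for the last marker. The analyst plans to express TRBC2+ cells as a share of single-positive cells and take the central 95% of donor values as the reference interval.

Validate the stain before setting limits. SAM.2 can miss dim TRBC2+ cells, shifting and widening the interval despite single-positive normalization. Performance differs among laboratories, so check locally that healthy CD3+TCRγδ− cells form two distinct clusters with at most about 3% double negatives. Otherwise, test another reagent, such as JX1.1, and restain. Build the interval from 100 × TRBC2+ cells / all αβ T cells, and use that same dual stain for patients. Counting TRBC1-negative cells suits only healthy samples with two clean peaks, since tumors may lack both chains.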